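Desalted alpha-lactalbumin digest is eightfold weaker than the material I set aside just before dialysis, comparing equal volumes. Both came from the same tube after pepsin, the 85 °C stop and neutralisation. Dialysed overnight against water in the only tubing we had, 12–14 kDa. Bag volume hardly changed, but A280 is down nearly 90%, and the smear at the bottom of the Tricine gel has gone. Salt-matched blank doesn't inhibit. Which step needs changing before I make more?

Change the dialysis. A 12 to 14 kDa membrane barely retains intact alpha-lactalbumin, so your peptides went into the water. The lost A280 and missing smear both fit that, and the active sample you set aside clears the digestion, heating and neutralisation.

Since the salt-matched blank doesn't inhibit, the simplest fix is to skip desalting and assay the neutralised digest with that blank alongside.

If you need it salt free, use a C18 cartridge. Wet it with acetonitrile, equilibrate with 0.1% formic acid, load the acidified, clarified digest and wash with about five bed volumes of the same acid. Elute with 60 to 70% acetonitrile containing 0.1% formic acid, then evaporate the solvent and freeze-dry. Keep the load to a few percent of the sorbent mass, and save the flow-through and wash, as very polar peptides may not bind. For larger volumes, 100 to 500 Da tubing is an alternative, though it is slow and can still lose the smallest peptides.

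Try a small portion of your retained material first, restore it to its starting volume, and compare A280 and activity before committing a batch. If you still have the dialysis water, your peptides should be recoverable by acidifying it and running it through C18.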